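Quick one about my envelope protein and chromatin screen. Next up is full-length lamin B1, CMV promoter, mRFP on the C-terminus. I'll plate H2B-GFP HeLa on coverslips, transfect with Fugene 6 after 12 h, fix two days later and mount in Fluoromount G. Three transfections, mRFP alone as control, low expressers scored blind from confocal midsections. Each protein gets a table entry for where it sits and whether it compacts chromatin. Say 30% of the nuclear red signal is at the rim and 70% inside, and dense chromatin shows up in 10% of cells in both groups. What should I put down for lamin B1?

Lamin B1 ends in a CaaX motif, CAIM, which is farnesylated, trimmed and methylated to anchor the protein at the inner nuclear membrane. Farnesyltransferase only recognises that motif at the extreme C-terminus. With mRFP after it, your fusion keeps its nuclear localisation signal but cannot get its lipid anchor.

So the tag position matters here, and it fits your numbers. Normal lamin B1 gives a sharp rim, whereas the unfarnesylated protein accumulates in the nucleoplasm, with some reaching the rim by assembling with endogenous lamins. Choosing low expressers won't help, since every molecule has the defect, and mRFP alone doesn't control for it.

The chromatin result has the same limit. Ten percent in both groups says this fusion causes no detectable compaction, but properly anchored lamin B1 could act differently on peripheral chromatin.

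For now I'd enter: "Lamin B1-mRFP, CaaX blocked by tag: 70% nucleoplasmic, 30% rim; no compaction above control (10% in both); not informative for native lamin B1."

Then reclone it as mRFP-lamin B1, with the native CAIM followed by a stop codon, and repeat the three transfections. Stain untransfected cells with a lamin B1 antibody as your reference for rim signal. I'd expect the new construct to sit mainly at the rim, and its compaction score is the one to put in the final table.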